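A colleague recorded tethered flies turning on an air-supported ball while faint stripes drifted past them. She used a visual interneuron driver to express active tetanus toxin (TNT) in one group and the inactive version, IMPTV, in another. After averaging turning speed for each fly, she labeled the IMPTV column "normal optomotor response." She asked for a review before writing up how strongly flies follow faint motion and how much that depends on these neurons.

The label claims something she has not measured. IMPTV cannot cleave synaptobrevin, but expressing it can still weaken a behavior, leaving animals between non-expressing controls and silenced ones. Her column should read "IMPTV-expressing flies," with a note that normal turning may be stronger.

She should repeat the recordings with a third group carrying UAS-TNT and the driver's empty landing site, matched in background and tested in the same sessions. Their mean, B, is the normal response. Driver-only flies will check for GAL4 effects.

With I and T as the inactive-toxin and active-toxin means, she should calculate Tukey confidence intervals for three differences. B − T is the total deficit, B − I is the loss without cleavage, and I − T is the further loss from synaptic block, assuming comparable expression. If B > I > T, silencing contributes, but some of the deficit may be nonspecific.

IMPTV may prove harmless with this driver and contrast. Showing that takes a small B − I with a narrow interval, since a nonsignificant test alone does not establish equivalence.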